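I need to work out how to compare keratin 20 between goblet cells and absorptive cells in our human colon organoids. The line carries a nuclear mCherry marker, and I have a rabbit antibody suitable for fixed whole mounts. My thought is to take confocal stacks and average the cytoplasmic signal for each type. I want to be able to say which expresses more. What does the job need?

Getting the right cells to light up won't tell me that their relative brightness is trustworthy. In reporter mouse retina, two parvalbumin stains can mark the same ganglion cells and disagree over which are bright. I don't know that keratin 20 does this, but my whole claim rests on brightness, so I need to check.

The main purchase is a second, independent antibody. I'll co-stain the parental line, without mCherry, using widely separated dyes, and reverse the dyes in a second batch. I'll keep images unsaturated, outline cells with an independent membrane marker, and measure both stains in each cell. After subtracting background, I'll calculate a goblet-to-absorptive ratio for each stain.

A mismatch that stays with the dye sends me to the detection setup. One that stays with the antibody means titrating both and staining with each separately. If that fails, I'd need something like mass spectrometry of sorted cells.

If the ratios match, I'll interpret them as expression. Until then, my axis will read "labeling intensity", with the antibody and detection details in the legend.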